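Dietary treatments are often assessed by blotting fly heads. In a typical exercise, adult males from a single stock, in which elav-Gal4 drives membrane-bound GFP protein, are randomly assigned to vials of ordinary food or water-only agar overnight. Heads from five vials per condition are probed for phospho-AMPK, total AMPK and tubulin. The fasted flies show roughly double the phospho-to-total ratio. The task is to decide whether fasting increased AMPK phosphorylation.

A suitable control shares everything with the treated group except the factor being tested. Neuronal RNAi experiments often miss this standard, because a driven hairpin can itself elevate head phospho-AMPK some two- to threefold, and parental controls express no hairpin. Such experiments need a driven hairpin with no fly target as their baseline.

In this exercise, Gal4 drives an ordinary fluorescent protein. No RNAi is induced, and both groups have the same genotype. The fed flies are thus the correct control, and no additional cross is required.

Treat each vial as one biological replicate. Collect both groups at the same time of day, freeze them promptly, and run them on shared gels within the linear range of detection. Divide phospho-AMPK by total AMPK for each sample, and use tubulin to check loading. Compare the log ratios with a two-sample test, then convert the difference and its confidence interval back to a fold change. An interval lying above one supports the straightforward reading that fasting raised AMPK phosphorylation in the head.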